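A weak interaction stops being negligible when one partner is present in enormous excess. That is how the background of an experiment gets into its result.

Take an enzyme assay in which the product pushes a dye out of a hollow host molecule, dimming its fluorescence. The solvent DMSO binds that host only weakly, but at routine levels it so outnumbers the dye that it evicts most of it beforehand. Little signal remains to lose.

Or take bacteria growing with organic acids in mildly acidic broth. Concentrated phosphate buffer can be harmless alone, yet make an acid far more inhibitory, possibly by raising ionic strength. The acid gets all the blame. In both cases, something added for convenience alters the very thing being measured.

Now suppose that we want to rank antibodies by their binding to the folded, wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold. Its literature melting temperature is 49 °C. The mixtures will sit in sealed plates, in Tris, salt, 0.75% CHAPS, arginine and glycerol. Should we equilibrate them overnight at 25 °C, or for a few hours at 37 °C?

Here the abundant convenience is CHAPS, and like the solvent and the phosphate it has the numbers to shift what we measure. It probably binds surfaces exposed by unfolding, so that otherwise tolerable warmth becomes a stress. Antibodies needing the intact fold could then look unfairly weak. We needn't remove the detergent, though, because we can lower the temperature.

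No analogy supplies the size of the effect. You have to know that this construct melts near 49 °C without detergent and near 37 °C in 0.75% CHAPS, where the warm option would leave about half the free antigen unfolded. So choose 25 °C. Laboratories find different shifts, even opposite ones, with other proteins and detergents, so check yours. Scan tryptophan fluorescence from 20 to 95 °C with and without CHAPS, and confirm that your hold lies below the onset of unfolding in the actual assay buffer.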